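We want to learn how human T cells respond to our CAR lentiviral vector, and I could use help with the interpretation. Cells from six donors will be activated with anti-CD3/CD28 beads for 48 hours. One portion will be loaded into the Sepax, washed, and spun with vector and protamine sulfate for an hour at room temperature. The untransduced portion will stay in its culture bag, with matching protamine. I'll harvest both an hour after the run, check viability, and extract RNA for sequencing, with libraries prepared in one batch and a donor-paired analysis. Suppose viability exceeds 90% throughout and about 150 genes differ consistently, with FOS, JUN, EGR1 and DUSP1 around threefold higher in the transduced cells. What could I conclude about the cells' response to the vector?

Let's follow a cell through each arm. One stays in its bag, in conditioned medium, with its bead contacts undisturbed. The other is pumped through tubing, washed into fresh fluid, cooled to room temperature, packed against cells and beads for an hour, and resuspended. It also meets vector. An hour later, we collect its RNA.

Could that handling alone produce our result? Shear, medium exchange, temperature shifts and renewed bead contact can all trigger MAP kinase signalling, and FOS, JUN, EGR1 and DUSP1 are classic immediate early targets. They rise within tens of minutes, easily by threefold, in perfectly viable cells. The disturbance may well be gone in a day or two, so it needn't imply lasting change in the product, but we are sampling right inside its window. Donor pairing and matched protamine don't remove it, because every transduced sample gets the same extra handling.

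Timing also limits what the vector can have done. About two hours after first contact, half of it cool, we have binding, entry and early reverse transcription, with essentially no expression from integrated CAR. Sensing of particles or other material in the preparation could contribute, but we can't separate it here.

We can conclude only that the whole procedure acutely changes about 150 genes. The four named genes most likely reflect handling, and none of the list can yet be assigned to vector. We need a donor-matched mock run through the Sepax with identical washing, spin, temperature, protamine and timing, using vector formulation buffer. Vector versus mock then answers our question, ideally with additional harvests at about 6, 24 and 72 hours to capture innate sensing and CAR expression.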